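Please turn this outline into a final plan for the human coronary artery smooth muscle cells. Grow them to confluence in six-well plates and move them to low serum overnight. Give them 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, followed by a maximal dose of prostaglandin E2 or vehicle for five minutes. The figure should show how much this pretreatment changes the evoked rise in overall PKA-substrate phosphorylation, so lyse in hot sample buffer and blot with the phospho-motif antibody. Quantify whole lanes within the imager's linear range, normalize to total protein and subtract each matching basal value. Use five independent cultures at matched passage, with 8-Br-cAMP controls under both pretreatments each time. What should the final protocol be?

Rp-8-CPT-cAMPS competes reversibly with cAMP, so a maximal prostaglandin E2 response could partly overcome it. That would matter if I meant to call any surviving signal independent of PKA. My figure only asks how much the pretreatment changes the rise, and partial inhibition is a valid answer. Likewise, at 1 mM the analog could affect phosphodiesterases, PKG or receptor signaling, but those actions would still be part of the pretreatment's effect. The 8-Br-cAMP controls will show whether it also opposes stimulation that bypasses the receptor.

Does the readout preserve what happened in the cells? A lysate kinase assay would dilute both cAMP and the antagonist, but I am measuring phosphates already attached, and hot sample buffer stops kinases and phosphatases quickly. The antibody can recognize sites used by related kinases, and bright bands will dominate a whole lane, yet that is acceptable for an overall motif signal measured in the linear range. A shift in resting phosphorylation could masquerade as a changed response, but each pretreatment has its own basal value. I am fairly confident that nothing needs adding.

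I'll grow five independent cultures at matched passage to confluence, one six-well plate each, and move them to low serum overnight. Three wells will receive 1 mM Rp-8-CPT-cAMPS and three vehicle for 30 minutes. Into that same medium, one well of each trio will get vehicle, one maximal prostaglandin E2 and one 8-Br-cAMP. After five minutes I'll aspirate, lyse in hot sample buffer and run each culture's six samples on one phospho-motif blot. I'll normalize whole-lane signals to total protein and subtract the matching basal values. The figure will show the five paired prostaglandin-evoked rises and their mean difference with a 95% confidence interval, with the 8-Br-cAMP responses alongside.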